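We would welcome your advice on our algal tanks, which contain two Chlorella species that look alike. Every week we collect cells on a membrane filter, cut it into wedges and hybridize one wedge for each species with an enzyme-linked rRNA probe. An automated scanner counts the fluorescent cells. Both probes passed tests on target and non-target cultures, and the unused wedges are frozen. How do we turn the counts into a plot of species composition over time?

A scanner count arises only when a probe enters a cell, binds its rRNA and produces enough signal. Success can differ between probes and samples despite clean controls, so percentages of the summed counts may track detection instead of abundance. Hybridize a neighbouring wedge from every filter with a genus-wide probe that detects both species equally. Compare its density, G, with the summed species densities, A + B. If they agree within sampling variation, plot ordinary percentages. If the sum is lower, plot A/G, B/G and a separate unassigned band, 1 − (A + B)/G.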